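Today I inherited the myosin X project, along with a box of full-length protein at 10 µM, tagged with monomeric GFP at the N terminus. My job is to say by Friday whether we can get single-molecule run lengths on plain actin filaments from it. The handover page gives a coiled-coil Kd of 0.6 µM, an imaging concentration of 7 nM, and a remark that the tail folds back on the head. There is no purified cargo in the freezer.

My first instinct is to say no, since equilibrium at 7 nM leaves 2% of chains paired. But the protein has been sitting at 10 µM, where 84% are paired, and those dimers need time to come apart. Just after dilution I could have forty times my estimate.

Can I calculate how long they last? I would have to guess an on-rate, and that is too shaky a basis for refusing. The folded tail does not settle it either, as I only need a minority to be active.

So I will try it, and the tag is fine as it is. I will get the chamber mounted and focused, dilute from the concentrated tube, and load instantly, never reusing a dilution. With 1 mM ATP and 50 mM KCl at 30 °C, I expect runs of roughly three seconds and will film at 5–10 frames per second.

Slow dissociation is still an inference. I will track runs per actin length per minute in unbleached fields as time passes, and see whether a deliberately aged dilution gives fewer.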